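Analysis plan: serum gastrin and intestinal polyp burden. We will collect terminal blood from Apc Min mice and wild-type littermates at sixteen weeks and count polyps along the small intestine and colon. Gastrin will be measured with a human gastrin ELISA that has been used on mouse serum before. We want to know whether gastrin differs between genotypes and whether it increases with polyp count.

A flat result will be interpretable only if the assay can detect raised gastrin in mice. At least one human ELISA with a history of use on mouse serum reportedly cannot tell known high-gastrin mice from their controls. A kit like that could hide both a genotype difference and a correlation, so the analysis will proceed as follows.

1. We will obtain about four Kcnq1 knockouts and four age-matched controls. The knockouts secrete no gastric acid and have raised fasting gastrin. These reference animals are the decisive test, since recovering added peptide would not establish that the kit detects the hormone mice make.

2. Reference and study mice will all be fasted overnight. Blood will go directly onto ice, and serum will be separated cold and frozen immediately at −80 °C, with spare aliquots. Other collection procedures may serve equally well, but every animal will get the same one.

3. Reference sera will be assayed alongside study sera, together with twofold dilutions of one knockout serum extending down to the normal range.

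4. Before looking at polyp counts, we will ask whether the knockouts exceed their controls by roughly the margin expected for that line and whether successive dilutions are resolved. The kit must meet both conditions.

5. If it does not, its null results will be recorded as uninformative, and the spare aliquots will go to a mouse-validated assay, such as a radioimmunoassay in a facility equipped for isotopes. If that also fails to separate the reference groups, we will review fasting, handling and the reference animals themselves.

We will compare log gastrin between genotypes and calculate its Spearman correlation with polyp count within the Apc Min group. Those analyses will use the ELISA values if the kit passes, and otherwise the values from a replacement assay that does.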